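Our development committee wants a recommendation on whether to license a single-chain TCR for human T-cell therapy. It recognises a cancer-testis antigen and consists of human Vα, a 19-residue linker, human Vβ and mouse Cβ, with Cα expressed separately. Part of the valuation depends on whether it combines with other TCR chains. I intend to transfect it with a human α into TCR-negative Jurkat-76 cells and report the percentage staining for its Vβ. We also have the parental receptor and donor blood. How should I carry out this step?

That percentage could make you turn down a usable receptor. A lone α can bring this design to the surface, but full-length human β can outcompete it, lowering staining roughly fivefold. Your number would show that pairing is possible without giving its frequency in the host.

Build the recommendation as follows.

1. Make a CDR3α point mutant that, with Cα, reaches the surface yet binds no multimer. You need it because the original may bind multimer just by borrowing another chain's Cα. With the mutant, rescue by parental α points to Vα replacement.
2. Prepare four mutant samples: alone, with Cα, with parental α, and with parental α plus a human β from a different Vβ family. The last two are the key comparison. Also run the original plus Cα, with and without an unrelated α, to see how much intended binding is retained.
3. Use 5 μg RNA per 5 × 10^6 cells for electroporation. After 12 hours, stain for the receptor's Vβ and cognate multimer. Should parental α fail to rescue, screen other α chains by Vβ staining, because they differ widely.
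4. Move to donor T cells even if β removes all restored binding, since competition can conceal hybrids that still function when parental α is overexpressed there. Give the mutant either parental α or, for background, Cα. Measure multimer binding and responses to pulsed peptide (10^−6 M for proliferation) and processed antigen. Peptide can reveal hybrids that barely respond to processed antigen.
5. If hybrids remain, bridge Vα to the linker's C-terminal end with a disulfide and repeat the tests. This reduces Vα replacement, sometimes to background staining, though some peptide-driven activity and presumed Cα borrowing remain.

Tell the committee that this assay cannot detect new specificities. Keep the receptor under consideration if β removes restored binding, and recommend advancing it only once the donor-cell results support that.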